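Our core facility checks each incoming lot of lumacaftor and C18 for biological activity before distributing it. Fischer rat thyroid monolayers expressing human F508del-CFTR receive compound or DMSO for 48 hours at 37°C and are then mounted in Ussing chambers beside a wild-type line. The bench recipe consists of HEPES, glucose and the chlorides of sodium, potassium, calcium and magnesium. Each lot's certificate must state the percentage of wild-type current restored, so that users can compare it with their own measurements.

1. Add 1.24 mM K₂HPO₄ and 2.4 mM KH₂PO₄ to the recipe for both half-chambers. This step has the greatest effect on the certificate. In phosphate-free saline, expect these cells to lose roughly three-quarters of their lumacaftor-rescued current, and expect C18 to read low too. The wild-type line is spared, so a good lot can look weak while the control passes. Phosphate supplied during culture does not prevent this.

2. Lower KCl by 4.9 mM to offset the added potassium. Store calcium apart from phosphate, because concentrated stocks precipitate together. Adjust the mixed solution to pH 7.4 at 37°C and confirm that it is clear.

3. Prepare low-chloride apical solution with sodium gluconate. Phosphate gives no benefit once apical sodium is removed, probably because its uptake is sodium-coupled. If you adapt this assay to airway cells, use amiloride to suppress sodium channel current.

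4. Run compound, DMSO and wild-type monolayers in the same solutions. Stimulate them, then take the fall after CFTRinh-172 as I, which includes any activity present before stimulation. Enter 100 × I(compound)/I(wild-type) and the corresponding DMSO figure.

5. Validate the recipe on sister monolayers with and without phosphate, matching potassium, chloride and pH. The ratio I(with)/I(without) should exceed one after correction and stay close to one for wild-type. Local validation matters because the supporting evidence is limited and the optimal concentration is unsettled.

6. To troubleshoot a phosphate-free run, add pH-matched phosphate apically and wait about ten minutes. Finish with CFTRinh-172, because phosphate transport can generate its own current.

7. Mark earlier certificates as phosphate-free measurements that probably understate activity, and retest any rejected lots. Do not rescale the figures, since the size of the loss may differ with the treatment and stimulation protocol. Do not assume the effect extends to other mutations, which are untested, or to low-temperature rescue, where it is not expected in this line.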